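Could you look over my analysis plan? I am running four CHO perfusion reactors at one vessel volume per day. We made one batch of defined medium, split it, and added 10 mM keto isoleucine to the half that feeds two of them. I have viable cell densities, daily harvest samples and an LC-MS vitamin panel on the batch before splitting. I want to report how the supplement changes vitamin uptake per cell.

Your plan needs a riboflavin measurement on each finished medium. At your dose, keto isoleucine can remove roughly two thirds of this vitamin before any cell sees it, and using the unsplit batch as the inlet would count that loss as uptake. The size is semi-quantitative and thinly supported, so it cannot serve as a correction factor. Thiamine should stay essentially unchanged, although it forms adducts when warm.

1. Assay both feeds with a labeled riboflavin internal standard to exclude ion suppression. Check pH, osmolality and keto acid concentration too.
2. Repeat on cell-free portions held under your storage, feed and reactor conditions, and set hold times accordingly.
3. At steady state, calculate q = D × (Cin − Cout)/Xv from each reactor's perfusion rate, measured inlet and outlet concentrations, and viable cell density. Subtract any chemical loss inside the vessel, expressed per cell.
4. If the feeds differ beyond assay variability, restore riboflavin, confirm the level, and see whether the cultures' response changes before crediting the supplement.

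If riboflavin matches throughout use, you need no remedy.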